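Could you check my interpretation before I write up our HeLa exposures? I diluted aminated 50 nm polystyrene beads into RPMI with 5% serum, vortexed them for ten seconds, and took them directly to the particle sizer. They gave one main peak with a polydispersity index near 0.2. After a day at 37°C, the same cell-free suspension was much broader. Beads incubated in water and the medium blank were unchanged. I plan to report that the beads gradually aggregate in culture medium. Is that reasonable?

The usual reading is to blame the medium, which can be wrong when aminated beads have been sonicated in it, since sonication can itself create aggregates. Your beads went straight from the vortexer to the instrument and started out well dispersed, so that explanation does not apply.

Go ahead and report aggregation during incubation in medium, giving both the initial and final distributions. Keep your mixing procedure and make each suspension just before dosing. When discussing late time points, note that clustering may have changed the dose reaching the cells.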